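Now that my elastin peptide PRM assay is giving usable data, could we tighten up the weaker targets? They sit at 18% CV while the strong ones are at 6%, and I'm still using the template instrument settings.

Very likely, yes. The weak targets are probably short of ions, so I'd start by raising their maximum injection time. Assuming you're on an Orbitrap, check a few scan headers at the peak apex. If they hit the time limit before reaching the AGC target, longer fills should help, and raising AGC alone won't.

Try about 120 ms at 60,000 resolution, or 250 ms at 120,000 for the weakest, with an AGC target around 2e5. Matching fill time to scan time gives you the extra resolution almost free. Four times the ions could bring 18% towards 10% if counting noise dominates. Leave the strong targets at 30,000 and about 50 ms.

Keep around ten points across each peak, which means a 2 second cycle for a 20 second peak. Make room by scheduling windows of 2 to 4 minutes, and remember that heavy standards count towards the cycle. If you already have fewer than eight points, fix that first.

Next, try NCE 20 to 35 in steps of five on the weak peptides, since proline-rich elastin sequences often put most of their signal into a few fragments. For non-tryptic ones whose charge exceeds their count of Arg, Lys and His, extend that down to 10, as the spare proton can make them fragment best at much lower energy. Sum the best three to five clean ions, checking that they're specific, because elastin's repeats produce many shared fragments. An isolation width of about 1.4 m/z is a good start, narrowing to 0.7 if you see interference.

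To test the changes, inject one pooled digest six times with each method. If repeat injections are already tight and only separate preparations vary, look at digestion and adsorption instead. Use low-binding plastics and add heavy standards as early as possible. Randomise the order, and plot area against injection number, since a steady decline suggests losses in the vial.

If they're still above about 15%, load two to three times more if the column allows, or quantify with a better peptide. For many biomarker studies, 18% near the quantification limit is already acceptable.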